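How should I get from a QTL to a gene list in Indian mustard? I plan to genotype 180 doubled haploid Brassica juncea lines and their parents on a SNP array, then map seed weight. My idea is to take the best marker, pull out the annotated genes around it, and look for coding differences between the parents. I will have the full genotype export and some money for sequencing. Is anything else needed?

Most people would drop markers with many missing calls and trust a peak SNP that segregates 1:1. In oilseed rape, however, such a SNP can map to a segment that one parent has lost and replaced with a duplicate of its homoeologue. The filter removes the warning. This is known for one rapeseed replacement, so treat it as something to check for in mustard's A and B subgenomes.

Start with your unfiltered export. Look near the peak for adjacent markers that fail together in one parent and about half the lines. Score each line as present or absent for that block, regardless of a few clean calls inside it, and compare seed weight between the groups.

If you find a block, one workable confirmation is to map roughly tenfold long reads from the affected parent to the intact parent's assembly, excluding secondary alignments. Divide regional depth by the chromosome average. A replacement gives about zero over the segment and two over its homoeologue. Then amplify and sequence both junctions.

If neighbours call normally and both copies have normal depth in both parents, compare coding alleles. If a segment has been replaced, list both the lost and the duplicated genes.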